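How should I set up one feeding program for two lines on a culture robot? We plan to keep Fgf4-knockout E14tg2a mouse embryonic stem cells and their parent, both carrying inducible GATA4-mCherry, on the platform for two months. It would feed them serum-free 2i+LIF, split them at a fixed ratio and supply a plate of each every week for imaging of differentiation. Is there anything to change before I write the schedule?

**Best answer:** Change the knockout's medium. Bench experience is that these mutants multiply much more slowly during prolonged serum-free 2i+LIF culture, for reasons unknown. A robot splitting at the parent's ratio could keep diluting them until you have too few to image.

Add 10% fetal bovine serum to their 2i+LIF from the start. That is workable, though not shown to beat other options. Serum effects may linger, so parental cells destined for imaging need the same exposure. Set each line's split from counts, and program serum removal for both at least one day before every experiment.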